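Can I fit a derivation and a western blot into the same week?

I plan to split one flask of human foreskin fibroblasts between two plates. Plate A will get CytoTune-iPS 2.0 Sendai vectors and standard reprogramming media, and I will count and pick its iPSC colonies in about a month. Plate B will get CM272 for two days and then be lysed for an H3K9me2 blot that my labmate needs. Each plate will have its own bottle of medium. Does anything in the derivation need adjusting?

Go ahead with the derivation exactly as you have planned it.

There is a real incompatibility between two of your reagents, but it arises when the cells being reprogrammed receive both. Human fibroblasts given CM272 after Sendai transduction yield no iPSC colonies, even though the same drug roughly triples yield with inducible lentivirus and helps with episomal plasmids. Someone planning that combination would have to drop the drug or change the vector, because more wells cannot compensate for a total loss.

In your layout, CM272 goes only onto plate B, and those cells end up in lysis buffer. You split the flask before any treatment and use separate bottles of medium, so the colony-forming culture never meets the drug. Plate A is an ordinary Sendai derivation, and you have no reason to switch vectors, seed additional wells or run a compatibility pilot.

Harvest plate B for the histone methylation blot after its two days, keep feeding plate A on the kit's schedule, and pick your colonies when they are ready.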